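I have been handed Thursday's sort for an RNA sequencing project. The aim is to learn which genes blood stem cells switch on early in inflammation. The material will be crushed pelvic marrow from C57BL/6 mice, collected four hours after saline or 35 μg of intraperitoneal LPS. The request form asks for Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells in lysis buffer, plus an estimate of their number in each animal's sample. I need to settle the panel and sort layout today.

I should sort on Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ and record CD201 without selecting on it. The form probably omits Sca-1 because inflammation can induce it on progenitors. At four hours, though, the conventional population should be stable, while CD201 transcript and protein fall steeply. Following the form would send responding stem cells to waste. We would sequence a selected remnant and mistake the poor yield for depletion.

My steps will be these:

1. I will agree the change with the requester, add Sca-1 and prepare a CD201 fluorescence-minus-one tube.
2. I will reserve a known fraction of each marrow suspension for counting with beads before any enrichment.
3. For both groups, I will gate live singlets, lineage-negative cells, c-Kit⁺ Sca-1⁺ cells and finally CD48⁻ CD150⁺ cells. That whole population goes into lysis buffer.
4. From the counting tube, I will calculate (stem cell events ÷ bead events) × beads added ÷ fraction stained.
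5. I will list CD201 intensity, percentage positive and the positive and negative counts separately. A shift toward negative cells within an unchanged total would indicate that they have changed their phenotype.
6. I will overlay Sca-1 and c-Kit across groups. If they move and the total changes, I will count with and without Sca-1 to look for incoming progenitors.

Someone may object that CD201⁻ cells are impurities. From resting mice they engraft less well and lean myeloid, but they can still make several lineages and regenerate both subsets. I cannot simply dismiss them, although only transplantation would establish function.

The evidence for a stable gate is thin, so those overlays matter for my pelvic samples. If the project moves to later times, another dose or an interferon-inducing stimulus, I will ask for a pilot time course of both Sca-1 and CD201.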